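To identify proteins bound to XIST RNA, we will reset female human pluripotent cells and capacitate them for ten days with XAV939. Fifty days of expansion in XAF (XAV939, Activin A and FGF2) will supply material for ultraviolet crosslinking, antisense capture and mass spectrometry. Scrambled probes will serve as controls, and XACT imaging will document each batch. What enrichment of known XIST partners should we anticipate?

Your target exists only while the cells hold a particular state, and you will collect it long after that state is induced. The growth medium shares an ingredient with the induction medium, but resemblance between recipes is no evidence of stability. A culture can gain cells steadily while losing the very thing it is being grown for.

Here that thing is XIST, which falls away completely by around fifty days in XAF. Continued Wnt inhibition does not save it. I would therefore anticipate little or no enrichment over the scrambled probes, and you might spend months adjusting capture chemistry for an RNA that isn't there. The evidence covers one line and offers no mechanism, so simply omitting XAV939 is not an established fix.

Please specify E8 for expansion, since XIST at fifty days stays near its three-week level in that medium. Bank cells when capacitation finishes, take reference RNA, and check XIST by qPCR every few passages. Replace the XACT-only imaging with combined XIST and XACT RNA-FISH and H3K27me3 staining, performed initially, near day twenty and before crosslinking. Accept batches in which most nuclei have an XIST cloud over an H3K27me3 domain, even with biallelic XACT, which a recently silenced X can retain. E8 offers no permanent protection, so harvest early, and restart from the bank if nuclei lacking both marks keep accumulating.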